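Have you noticed how reproducible a misleading number can be? An antibody blot for DNA:RNA hybrids can darken in a bacterial mutant and fade on rescue, just as hoped, while partly reporting double-stranded RNA, which the antibody also binds.

Or consider dye coupled to Gag virus-like particles. The preparation glows brightly, yet vesicles that purify alongside them can hold almost all the label. Each time, the target gets credit for its companions. That brings me to your proposal.

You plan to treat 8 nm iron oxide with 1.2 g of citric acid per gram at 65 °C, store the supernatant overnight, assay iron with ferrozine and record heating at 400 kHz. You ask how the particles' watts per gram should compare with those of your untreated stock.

Your assay, too, cannot tell the target from its companions, and will report too much of it. Your equivalents of the RNA and vesicles are made by the treatment itself: warm citric acid etches cores into soluble complexes and minute fragments that contribute iron but hardly any heat. Expect perhaps half the stock's value, even if the remaining particles are just as good.

Please divide by magnetic oxide mass instead. Freeze a measured volume of the final fluid, sweep to 5 T, subtract water and holder, and extend the high-field line back to zero field. Divide that moment by about 50 A·m²/kg and scale to your heated volume. Keep ferrozine as the cross-check: in the untreated stock, total iron should be about 0.70 times the magnetic mass.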